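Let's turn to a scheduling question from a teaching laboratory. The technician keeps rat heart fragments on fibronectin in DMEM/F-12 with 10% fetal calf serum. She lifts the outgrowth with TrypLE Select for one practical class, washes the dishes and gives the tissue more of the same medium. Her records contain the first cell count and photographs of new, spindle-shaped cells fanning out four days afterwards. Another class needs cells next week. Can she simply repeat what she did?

The size of a repeat harvest depends on whether newly emerging cells find attachment proteins on the dish. So ask yourselves where those proteins will come from once the enzyme has been there. In serum-free culture there may be no adequate source. TrypLE appears able to strip fibronectin, although that is inferred rather than measured, and later yields can fall sharply while the tissue is still productive. That is when you would reapply fibronectin after each collection.

Now look at what she feeds them. It contains ten percent serum, so attachment proteins arrive with every medium change. Her photographs agree, because the cells are spreading and travelling outward.

Yes, then, she can repeat her routine. Near confluence, she removes the medium, washes with calcium- and magnesium-free saline, and applies 1× TrypLE Select at 37°C until the cells lift, up to seven or eight minutes. She dilutes and collects them, rinses carefully around the fragments, and refeeds with the same medium. Then she counts the viable cells and shares them among the benches.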